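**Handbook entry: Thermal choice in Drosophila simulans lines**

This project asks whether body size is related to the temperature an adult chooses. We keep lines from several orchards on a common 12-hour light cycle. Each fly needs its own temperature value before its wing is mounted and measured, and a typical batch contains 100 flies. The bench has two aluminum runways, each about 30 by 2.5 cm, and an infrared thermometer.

Plan on one reading per fly, taken three minutes after release. Do not borrow the 20–30 minute wait used for groups, which would spread a batch over whole days or many extra sessions.

1. **Prepare the runways.** Coat walls and ceilings with Fluon to keep flies on the floor. Set 18–30°C and allow ten minutes for equilibration. Hold the room near 25°C and 50–65% humidity under steady light, since surroundings influence the choice.
2. **Check the thermometer against a contact probe.** Shiny metal and plastic lids distort infrared readings.
3. **Confirm the timing for this species.** Single D. melanogaster settle within about three minutes, and waiting 10–20 changes little. Support for this comes from just one laboratory and may not carry over to D. simulans. Read about a dozen flies at each of 3, 10 and 20 minutes, mixing the durations within the same hours. Adopt a longer wait only if the drift matters beside the effect you seek.
4. **Book the same two mid-afternoon hours every day.** In D. melanogaster, preference rises during the light period. Assume that it may here too, so that a line tested late could falsely appear to like warmth.
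5. **Calculate capacity.** Divide the window by trial time plus handling time. Three minutes plus one of handling gives 30 flies per runway, so two runways finish a batch in two afternoons. A 20-minute trial would allow only five per runway. This gain is what makes the narrow window practical.
6. **Rotate lines through both runways.** This keeps origin separate from order and apparatus.
7. **Release one fly, wait undisturbed and read the temperature where it sits.** Tracking is unnecessary because only its settled position is wanted. Watch for flies immobilized at the cold end, which may be trapped there.
8. **Retrieve the fly into a labeled tube and recheck the gradient.** This preserves the link to its wing and catches temperature drift.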